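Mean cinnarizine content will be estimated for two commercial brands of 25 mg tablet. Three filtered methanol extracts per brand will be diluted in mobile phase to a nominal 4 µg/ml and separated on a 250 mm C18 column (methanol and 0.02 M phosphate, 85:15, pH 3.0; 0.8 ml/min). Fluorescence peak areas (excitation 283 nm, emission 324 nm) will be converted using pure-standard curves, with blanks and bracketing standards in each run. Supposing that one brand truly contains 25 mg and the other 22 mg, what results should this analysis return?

The analysis should return about 25 mg per tablet for the first brand and about 22 mg for the second, or 100% and 88% of the label claim.

Both brands are diluted on the assumption that they contain 25 mg, so the injected solutions will hold about 4.0 and 3.5 µg/ml. At these low concentrations, fluorescence should be proportional to concentration, and the second brand's peak areas will be about 12% smaller. Each area will be read against the standard curve and multiplied by the dilution factor to give milligrams per tablet.

Pure standards are suitable because methanol extracts cinnarizine well at analytical dilutions, filtration removes insoluble excipients, and the column separates the drug from soluble ones. Blanks will reveal background or carryover, and bracketing standards will reveal detector drift.

Replicate extracts should agree within roughly 1–2%, or up to about 0.5 mg, so three per brand should readily resolve a 3 mg gap. Each brand will be reported as a mean and standard deviation, with the lower result read as a real shortfall in content.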